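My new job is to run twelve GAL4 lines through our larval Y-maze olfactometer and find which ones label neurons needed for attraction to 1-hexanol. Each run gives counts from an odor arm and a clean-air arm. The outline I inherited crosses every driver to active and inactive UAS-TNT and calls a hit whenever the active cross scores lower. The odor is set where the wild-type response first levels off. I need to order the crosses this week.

I notice that all twelve comparisons share one active TNT stock. If it lowers attraction unaided, I could get twelve hits from one strain defect. The inactive crosses would not warn me, since they cannot mimic a leak of working protein, and more backcrossing would leave the insertion in place. The wild-type plateau tells me nothing certain about this stock either. Evidence for such a defect is limited to one odor and assay, so I need to measure it in our maze.

I will add two crosses, each TNT stock to the background strain. First I will test those and the inactive driver crosses over several concentrations, then lock in the lowest at which all are strongly and similarly attracted.

Each driver then gets its four genotypes run side by side, with runs scored as (odor − air)/(odor + air). A hit must fall significantly below both its inactive partner and active TNT alone. For effect size, I will take active minus inactive with the driver and subtract the same difference without it. An unrelated driver should come out negative.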